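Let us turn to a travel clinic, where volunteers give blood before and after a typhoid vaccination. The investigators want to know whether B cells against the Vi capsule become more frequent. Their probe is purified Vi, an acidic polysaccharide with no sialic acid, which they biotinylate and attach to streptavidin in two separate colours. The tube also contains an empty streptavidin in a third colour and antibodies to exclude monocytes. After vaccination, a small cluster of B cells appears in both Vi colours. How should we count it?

The usual approach is to count double-positive, decoy-negative B cells, and its weakness is that it shows binding to the polysaccharide without showing which receptor is responsible. That matters for sialylated capsules, such as those of group B Streptococcus. Some B cells appear to hold those through Siglecs, and they pass every one of these gates. There you would pre-block with 10 µg/mL anti-Siglec-9.

Now recall what our probe is made of. Vi is acidic, but it has no sialic acid, which is what Siglecs recognise. The reason for that block is missing, and we can go ahead with the ordinary analysis.

Select live, single B cells outside the monocyte channel. Remove those that bind empty streptavidin, since they recognise the reagent. Count the cells bright in both Vi colours, divide by total B cells, and compare each volunteer's two visits. As a routine specificity check, incubate an aliquot with excess unlabelled Vi first, which should shrink the cluster. A rise clearly above background can then be read as a vaccine response.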